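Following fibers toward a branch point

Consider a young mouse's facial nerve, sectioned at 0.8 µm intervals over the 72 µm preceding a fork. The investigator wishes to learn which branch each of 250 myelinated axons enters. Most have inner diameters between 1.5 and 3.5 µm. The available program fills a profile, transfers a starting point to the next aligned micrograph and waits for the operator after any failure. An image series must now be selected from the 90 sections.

Trace every section, even though only destinations are required. When many inner diameters, calculated as d = 2√(area/π), fall below 4 µm, a shorter series generally demands more manual intervention. The failure rate at each transfer rises more steeply than the number of transfers declines.

For planning, multiply the corrections expected at 0.8 µm by about 1.35 for a 1.6 µm interval and 1.45 for a 2.4 µm interval. Selecting 45 or 30 sections thus buys less photography at the price of more repairs.

The probable cause is the narrow target. Slight meandering, distortion or imperfect alignment is enough to displace a starting point from a small interior. Modeling the axon as a tilted cylinder ignores all three and gives false reassurance.

These factors are provisional and do not extend beyond 0.8–2.4 µm. Before adopting a wider interval, track the same fibers over a short distance at each of the three spacings, keeping small fibers in their natural proportion. Judge the options by total stops over that distance.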